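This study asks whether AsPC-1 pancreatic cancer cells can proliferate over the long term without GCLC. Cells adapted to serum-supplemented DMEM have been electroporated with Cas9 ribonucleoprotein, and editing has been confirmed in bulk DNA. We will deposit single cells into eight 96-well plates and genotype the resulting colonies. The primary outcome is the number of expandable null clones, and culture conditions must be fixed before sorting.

The conventional choice would be vitamin E or glutathione ethyl ester, but either risks making viable knockouts appear unobtainable. Vitamin E does not address their predominantly apoptotic death, and the ester does not dependably restore intracellular glutathione. Every well will therefore contain freshly prepared reduced glutathione at 3 mM together with β-mercaptoethanol at 100 µM, continued throughout expansion. Without the second thiol, early growth rarely leads to colonies. As published experience is inconsistent, we will replate confirmed nulls with and without the pair and score colonies on days 10 and 17.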